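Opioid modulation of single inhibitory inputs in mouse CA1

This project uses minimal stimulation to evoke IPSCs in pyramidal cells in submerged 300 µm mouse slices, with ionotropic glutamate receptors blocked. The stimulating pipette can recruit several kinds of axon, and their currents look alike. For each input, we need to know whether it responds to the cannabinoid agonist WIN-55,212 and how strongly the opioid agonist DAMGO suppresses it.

Classify first with a brief WIN pulse. Applications of 10 minutes or more wash out poorly, and reversal with an antagonist leaves CB1 receptors occupied.

1. Perfuse at 10-12 ml/min and about 32 °C, because recovery cannot be assumed in slower or cooler baths.
2. Stimulate every 10 seconds for 5 minutes to establish normal variability.
3. **Apply 1 µM WIN for only 2 minutes, without waiting for a plateau.** Partial suppression is enough for classification, and little drug probably accumulates.
4. Average the dip, including failures, and compare it with equally long baseline windows, because single sweeps are noisy. Sensitive inputs lose roughly 40%, with wide scatter.
5. Wash for about 5 minutes without antagonist. Require a stable return to the baseline range so that lingering suppression is not attributed to DAMGO. Otherwise, wash longer or discard.
6. Apply DAMGO, then reverse it to check for rundown.

Evidence for recovery is limited and comes from rats, so pilot the pulse and wash in mice. If recovery fails, give WIN last.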